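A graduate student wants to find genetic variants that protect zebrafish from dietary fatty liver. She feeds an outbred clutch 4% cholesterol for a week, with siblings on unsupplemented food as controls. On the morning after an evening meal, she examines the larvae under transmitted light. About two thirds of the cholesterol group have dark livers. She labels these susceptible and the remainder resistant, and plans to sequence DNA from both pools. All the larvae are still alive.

Question 1: Are these pools ready for sequencing?

No. Cholesterol-induced opacity becomes consistent only after about two days without food. Overnight, or even after 24 hours, a quarter to a third of responders may still look clear. That could account for almost her entire resistant pool, so she might be comparing susceptible fish with other susceptible fish.

Question 2: How should she assign the larvae?

She should hold both diet groups in clean, food-free water until about 48 hours after their last meal, then anesthetize and reimage them with identical illumination and camera settings. Each visual call should be backed by the ratio of mean liver gray value to mean adjacent muscle gray value, which falls as the liver darkens. Only larvae that remain clear are candidates for resistance, and there may be very few.

Question 3: What should she verify before paying for sequencing?

Equally fasted controls should stay clear, because starvation can cause steatosis, and Oil Red O should confirm the lipid difference in a subset. The timing is based on few animals, so she should also track individuals from another clutch at 0, 24 and 48 hours.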